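Retinoid fluorescence is meant to identify stellate cells in preparations of mouse pancreas. Yet cells from the organ's surface apparently pass that check too, so a thoroughly mixed culture can be recorded as nearly pure.

Likewise, the antibody SMI-32 is supposed to pick out pyramidal neurons in macaque cortex, but also stains some cells that are probably interneurons. Both labels reach further than their reputations.

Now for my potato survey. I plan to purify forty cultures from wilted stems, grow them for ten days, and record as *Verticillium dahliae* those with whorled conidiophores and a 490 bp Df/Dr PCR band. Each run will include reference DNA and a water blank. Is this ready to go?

I too am letting one signal confer a name, and anything else that gives it will swell the count. My band corresponds to the stain, and my stem fungi to the mixed cells. Neither control asks what else amplifies.

*Gibellulopsis nigrescens* lives on potato, looks similar and can give the same band, for unknown reasons. So can *V. isaacii* and *V. longisporum* A1/D1. My positives will therefore be presumptive, and the plan needs another stage. I'll sequence each with ITS1/ITS4 and build a tree with authenticated *Verticillium* and *Gibellulopsis* references. Because one *V. longisporum* lineage carries *V. dahliae*-type ITS, I'll also require a negative A1f/A1r test, with a working positive control, before entering the name.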